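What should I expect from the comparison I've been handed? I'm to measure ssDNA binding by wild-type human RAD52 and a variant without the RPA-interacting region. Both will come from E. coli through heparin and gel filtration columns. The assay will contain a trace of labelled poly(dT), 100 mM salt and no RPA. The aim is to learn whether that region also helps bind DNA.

Hairpins in the probe would be the stock worry, but poly(dT) doesn't form them. What gives me pause is reading a property of residues from a whole population of complexes. If subunits can settle into either a tight-binding or a loose-binding assembly, a deletion need only bias that choice to alter my curve.

I know that RAD52 can make open and closed rings, that closed ones can bind about tenfold more weakly, and that this deletion can enrich them. So I might see severalfold weaker binding even if the region never touches DNA. I can't bank on that prediction, since labs disagree and one gets only closed rings from wild type.

Before interpreting any Kd, I'll look at my own material. The forms are indistinguishable by SDS-PAGE, intact mass and CD, so I'll add high-resolution cation exchange at pH 7.0, with a 0.2–0.6 M NaCl gradient. Open rings should lead, but the deletion alters charge, so I'll assign peaks by EM class averages. Then I'll compare matching pools, open if available, and consider a DNA-binding role only if the gap survives.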